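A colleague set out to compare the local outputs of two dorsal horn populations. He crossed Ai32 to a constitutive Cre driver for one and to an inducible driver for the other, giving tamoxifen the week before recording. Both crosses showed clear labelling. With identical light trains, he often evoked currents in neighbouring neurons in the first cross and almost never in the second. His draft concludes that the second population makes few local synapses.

The comparison cannot yet support that conclusion, because identical light does not ensure identical firing. The constitutive cells have been making opsin since development. The induced cells have had a week, when brief flashes may move the membrane by only a millivolt or two.

He should repeat the inducible arm at least three weeks after tamoxifen, dosing earlier to keep ages matched. Since that interval is known from just one driver, he should check his own by plotting peak photocurrent (500 ms step, −70 mV) against time since dosing.

Both arms also need a firing test. Using the mapping light, he should record spike success and jitter from rest at 0.1, 2 and 10 Hz. Lifelong expression does not settle this: calretinin and parvalbumin interneurons can track 10 Hz in slices, yet Nts-Cre interneurons in whole cord, lit differently, manage 0.1 Hz and often miss at 2 Hz. The cause of that difference is unknown. He can then compare outputs at a rate both populations follow, starting at 0.1 Hz.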